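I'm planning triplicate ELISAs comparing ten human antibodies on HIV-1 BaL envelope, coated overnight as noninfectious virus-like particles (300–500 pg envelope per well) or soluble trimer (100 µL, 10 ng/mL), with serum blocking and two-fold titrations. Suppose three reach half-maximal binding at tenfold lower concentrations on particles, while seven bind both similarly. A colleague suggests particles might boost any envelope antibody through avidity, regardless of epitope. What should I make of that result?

The seven antibodies that bind both formats similarly are the telling detail. They see the same particles, blocking and detection as the other three, so a boost applying to any envelope antibody should shift their curves too. Assuming all ten are the same format, such as IgG, they have the same two arms available for avidity. Soluble trimer coated on plastic can also support bivalent binding, and the particle wells receive no extra antigen, at 0.3–0.5 ng against 1 ng of trimer.

Your colleague's general boost therefore does not explain the pattern. A tenfold shift spans more than three of your two-fold dilution steps, well beyond ordinary scatter among triplicates.

You can conclude that these three antibodies preferentially bind particle-displayed envelope. The likeliest explanation is that their epitopes are better formed or presented on membrane-embedded envelope, as can happen with quaternary or membrane-proximal sites. Report each antibody's EC50 in both formats and their ratio, describing the result as roughly tenfold stronger apparent binding to particles for three of the ten.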